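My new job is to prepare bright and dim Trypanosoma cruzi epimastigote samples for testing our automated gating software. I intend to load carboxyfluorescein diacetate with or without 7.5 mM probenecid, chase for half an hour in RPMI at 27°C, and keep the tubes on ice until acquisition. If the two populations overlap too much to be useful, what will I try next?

Dye loss in the cytometer queue would be most people's guess, but the ice should prevent that.

Really I'm relying on a race between a running process and a stalled one, under conditions picked for growing cells. If the runner is slow, the two finish almost together, however well I stall the other.

My dim sample has to make itself dim by exporting dye. At 27°C, probenecid puts only about one cell in twenty beyond the control gate, and I might wrongly blame the drug or the software. At 37°C it's closer to half, probably through faster export in the controls, though loading could matter too.

So I'll move the assay above the growth temperature: 30 minutes of loading and 30 of efflux at 37°C, in prewarmed medium, with a 27°C pair alongside. Probenecid stays at 7.5 mM in both stages, with 600 µM indomethacin as an alternative. I'll gate each pair on its own control and check viability before handing over the files.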